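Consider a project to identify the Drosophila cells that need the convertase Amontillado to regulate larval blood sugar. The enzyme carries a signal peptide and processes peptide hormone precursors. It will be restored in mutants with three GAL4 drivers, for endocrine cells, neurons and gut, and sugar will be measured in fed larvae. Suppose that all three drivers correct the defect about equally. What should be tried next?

This design treats the address of a transgene as the address of its product, although the product enters a pathway leading out of the cell. Whenever a protein can work after export, unrelated sources may become interchangeable, and restricting its synthesis more tightly need not sharpen the map.

Each driver might therefore be supplying enzyme to the same precursor. The investigator could waste months on narrower drivers, or conclude that all three tissues normally share the work.

There is a precedent in C. elegans, where convertases can rescue insulin-dependent dauer formation from tissues that do not detectably make the key substrates, possibly by secretion. It rests on little evidence, and other laboratories find that other worm phenotypes are rescued only from particular neurons. In flies, distant action is thus a hypothesis, to be checked alongside ordinary driver overlap.

First, cross each driver to a membrane-bound reporter and look for shared expression. Next, express the enzyme in a tissue confirmed to lack both it and the candidate hormone, comparing the larvae with mutant siblings carrying only the driver or only the transgene. Rescue from a clean driver there would support action at a distance. Finally, reverse the experiment by removing the endogenous enzyme from each candidate tissue in otherwise normal larvae. Assign the requirement to the tissue whose loss reproduces the sugar defect, and confirm it by rescue at a near-native expression level.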